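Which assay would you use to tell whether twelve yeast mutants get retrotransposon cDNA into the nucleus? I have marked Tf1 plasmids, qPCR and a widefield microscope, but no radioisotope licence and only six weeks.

I'd use the Tf1 cDNA recombination assay, since recombination requires nuclear cDNA but not integration.

1. Transform the mutants and wild type with Tf1-neoAI, including protease and integrase frameshift controls. The marker needs that artificial intron. Add a stable integrase active-site mutant as your baseline for normal delivery without integration. The integrase frameshift reads too low because the protein aids recombination even without catalysis.
2. Induce three transformants each without thiamine for four days, then plate on G418 without counterselecting the plasmid. Normalise to viable counts.
3. Measure cDNA by qPCR across the spliced marker junction, using the protease frameshift as background.

Allow about four weeks. Recombination near or above the active-site control indicates nuclear entry, though only as a rough measure, while low cDNA points to an earlier block. Normal cDNA with lower recombination suggests defective import or host recombination, so spend the remaining fortnight testing those strains by plasmid gap repair and, if you have an antibody, Gag immunofluorescence.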